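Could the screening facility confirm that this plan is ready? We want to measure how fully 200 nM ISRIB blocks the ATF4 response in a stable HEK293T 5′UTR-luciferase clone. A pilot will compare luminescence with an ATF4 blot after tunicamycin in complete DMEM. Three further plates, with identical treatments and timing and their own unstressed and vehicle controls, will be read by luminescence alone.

Uneven transfection often troubles luciferase assays, but your stable clone removes that concern.

We do look closely whenever a direct measurement is dropped after a pilot, because its replacement may behave differently once the biology changes. Under cysteine/methionine starvation, for instance, this reporter can show a total block by ISRIB while ATF4 protein is only partly lowered, for reasons still uncertain.

That mistake requires moving to a stress the pilot didn't cover. Your plates all use tunicamycin in complete medium, and in these cells at this dose, ISRIB essentially blocks reporter and protein alike. The plan is ready, so please book the luminometer and read the three plates as proposed.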